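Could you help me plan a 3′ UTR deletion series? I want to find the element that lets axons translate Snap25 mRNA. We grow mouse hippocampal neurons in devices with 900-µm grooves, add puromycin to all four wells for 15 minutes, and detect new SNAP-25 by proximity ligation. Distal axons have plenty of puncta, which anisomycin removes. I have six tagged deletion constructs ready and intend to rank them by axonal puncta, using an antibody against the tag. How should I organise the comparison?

Change the labelling before ranking anything. Puromycin on cell bodies can produce axonal puncta hundreds of micrometres away within 15 minutes, and fast transport could span your grooves at just 1 µm/s. A deletion that lowers somatic synthesis could therefore masquerade as your axonal element. Anisomycin throughout the device silences both sources and cannot distinguish them.

Start with the full-length construct in sister devices, always keeping less fluid on the treated side, matching pulses and fixing immediately.

1. Give puromycin only to axons (A), and confirm that their cell bodies stay essentially blank.
2. Give it only to cell bodies, confirm that they label, and count axonal puncta (S).
3. Pretreat axons with anisomycin before axonal puromycin (B).

Use puncta per tubulin-positive area at matched distances, across independent cultures. Look for A above B, ideally above S too. Estimate crossover as (S − B)/(A − B), shortening the pulse if it is large. Evidence on crossover is narrow, so your protein needs its own measurement.

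Once axon-only siRNA confirms specificity, rank the deletions by A − B, checking that construct expression is comparable. Do not subtract S, because cell bodies are unlabelled in A.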